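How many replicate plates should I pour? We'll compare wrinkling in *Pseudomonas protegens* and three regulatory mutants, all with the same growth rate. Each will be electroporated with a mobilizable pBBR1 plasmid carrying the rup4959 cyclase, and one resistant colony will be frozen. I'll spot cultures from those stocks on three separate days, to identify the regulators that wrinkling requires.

Slow growth masquerading as smoothness is the usual worry, but your matched growth rates dispose of that. The weak point is that all your replicates lie downstream of a single DNA transfer. Anything that goes wrong at an unrepeated step is copied into every later measurement, where it looks highly reproducible. Should one frozen colony carry a resistant plasmid with an inactive cyclase, it could be smooth on all three days, and you'd wrongly name its regulator as required.

In *P. putida*, these rup4959 plasmids reportedly rearrange on electroporation and not on conjugation. Neither the frequency nor the mechanism is known, and I can only suspect the same in *P. protegens*.

I'd still switch to triparental mating with a pRK600 helper, and spend the plates on separate clones. Pour enough to streak at least 50 exconjugants per strain, so 200 streaks plus empty-vector controls. Record the proportion of each morphology after about 48 hours, and take every type into your three-day comparison.

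Reserve plates for another 50 streaks per smooth mutant. Compare its recovered plasmid with the original by sequencing, cure the strain, and mate the plasmid in afresh. If the chromosome is responsible, the plasmid should be intact and the new exconjugants smooth, and you can go on to complementation.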